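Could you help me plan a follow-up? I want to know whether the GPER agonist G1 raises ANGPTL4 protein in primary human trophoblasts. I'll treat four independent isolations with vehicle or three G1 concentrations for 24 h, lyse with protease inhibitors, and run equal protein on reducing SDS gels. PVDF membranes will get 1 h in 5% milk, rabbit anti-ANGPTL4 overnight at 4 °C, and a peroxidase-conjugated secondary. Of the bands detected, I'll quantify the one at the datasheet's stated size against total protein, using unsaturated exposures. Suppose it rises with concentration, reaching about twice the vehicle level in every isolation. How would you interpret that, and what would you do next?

Blotting lysates works best for proteins that stay inside cells as one species. ANGPTL4 is glycosylated, secreted and cleaved, so your band represents the cell-associated pool of one form. Reduced secretion or cleavage could raise it without extra synthesis, but doubling it that way would require roughly halving its overall removal. That is possible, especially at micromolar G1, which can disturb microtubules, but increased expression is the simpler explanation for such an inducible gene.

The band could also be a cross-reacting protein, since size alone doesn't establish identity. That protein would have to run at the expected position and either respond to G1 or merely dilute a larger true increase. A consistent false rise is therefore less likely than a real one, though one knockdown is worthwhile.

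I would read the result as G1 roughly doubling cell-associated ANGPTL4, probably through increased production. Next, confirm that the band falls with ANGPTL4 siRNA, measure the mRNA, and assay conditioned medium by ELISA, checking which forms it detects and including a cell-free medium blank. Increases in both lysate and medium would support greater production, whereas a fall in the medium would suggest retention. Then use G36 or GPER knockdown to test whether the receptor is responsible.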